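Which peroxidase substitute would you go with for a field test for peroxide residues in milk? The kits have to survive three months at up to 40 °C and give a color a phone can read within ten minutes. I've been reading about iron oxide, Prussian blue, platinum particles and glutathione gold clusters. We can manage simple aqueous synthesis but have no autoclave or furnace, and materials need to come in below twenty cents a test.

I'd go with PVP-stabilized platinum particles dried on paper, with TMB as the dye. They are highly active, tolerate heat and need a microgram or less of metal per test, costing well under a cent. Prussian blue is the runner-up if platinum salts are hard to get, but it needs to stay acidic. Iron oxide and glutathione gold are generally too slow at low peroxide levels.

As a starting recipe, stir 20 mL of 1 mM chloroplatinic acid with 20 mg of PVP, then slowly add 2 mL of fresh, cold 50 mM sodium borohydride. Leave it loosely covered overnight, since it releases hydrogen, and dialyze. Dry 5 µL spots on paper pretreated with 0.2 M citrate at pH 4, and check that the pad stays acidic with milk on it. Try several dilutions, because excess platinum turns TMB blue with air alone.

TMB is likely to limit shelf life. Dry it from a roughly 5 mM solution in ethanol onto a separate pad that meets the catalyst only during use, and seal everything in foil with desiccant. The pouch will probably be your largest cost. Start real storage trials at 40 °C now, with Prussian blue strips alongside, and switch if platinum's blanks creep up.

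Photograph at a fixed five minutes beside a printed color reference and a peroxide-free milk control, ideally in a small shaded box. Calibrate from about 0.5 to 25 mg/L in the kind of milk you'll test, since protein and fat suppress the response. If they interfere badly, dilute with an equal volume of acetate buffer strong enough to reach pH 4.6 and filter off the curd.

Spike your standards immediately before use, and test samples on the spot. Raw milk's own enzymes consume peroxide, which can make a perfectly good strip look dead.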